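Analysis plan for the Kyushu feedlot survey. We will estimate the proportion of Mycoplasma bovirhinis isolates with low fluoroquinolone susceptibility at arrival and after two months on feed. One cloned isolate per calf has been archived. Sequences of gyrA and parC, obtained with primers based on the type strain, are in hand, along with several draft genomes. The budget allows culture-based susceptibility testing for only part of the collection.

Scoring the existing reads alone could miss about half of the Ser80 mutants. Japanese isolates usually also carry parC′, a divergent homolog that often holds the only Ser80 change while parC reads as wild type.

We will therefore locate parC′ in our drafts by tblastn, design specific primers, and sequence all three genes separately in every isolate. Our numerator will count isolates substituted at GyrA Ser83 and at Ser80 of ParC, ParC′ or both (E. coli numbering). Because parC′ lacks functional validation, culture testing will include mutants detected only through it.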